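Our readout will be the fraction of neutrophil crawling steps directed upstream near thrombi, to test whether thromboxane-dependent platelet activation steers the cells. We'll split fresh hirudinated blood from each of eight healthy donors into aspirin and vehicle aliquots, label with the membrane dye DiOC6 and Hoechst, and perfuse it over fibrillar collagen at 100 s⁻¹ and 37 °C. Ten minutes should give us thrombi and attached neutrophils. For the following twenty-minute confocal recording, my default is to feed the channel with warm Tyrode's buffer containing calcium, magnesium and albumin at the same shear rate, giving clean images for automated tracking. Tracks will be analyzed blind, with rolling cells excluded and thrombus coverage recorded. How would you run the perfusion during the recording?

The proposed steering signal begins with platelets activating on collagen and releasing thromboxane, which promotes recruitment and granule secretion. Neutrophils then respond to platelet surfaces and to attractants carried by the flow, so these cues must persist while steps are counted.

Aspirin washout is harmless because cyclooxygenase inhibition is irreversible, and the calcium and magnesium in Tyrode's support integrin adhesion. The signal itself is less durable. Thromboxane hydrolyzes with a half-life of about thirty seconds, and flow removes soluble attractants faster still. Any gradient therefore needs continuous production, much of it expected from newly arriving platelets. Buffer ends that supply. Deposited platelets may retain P-selectin and bound chemokines, but their secretion should wane over twenty minutes. Vehicle channels could then resemble aspirin channels even if thromboxane does steer neutrophils, and neither blinding nor coverage measurements would reveal why.

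The mechanical cue also changes. Buffer is roughly five times less viscous than blood under these conditions, so the same shear rate gives about a fifth of the wall stress, which could itself alter upstream crawling. Faster buffer flow would restore the stress, but would clear attractants more quickly without supplying platelets.

Continuing with blood preserves both cues at some cost in image quality. Red cells absorb and scatter light, but crawling neutrophils lie against the coverslip, where confocal sectioning rejects much of the background. Hoechst distinguishes their nuclei from anucleate platelets and red cells, and passing leukocytes move too quickly to be mistaken for crawlers.

The recording should therefore use continued perfusion of the same labelled, hirudinated aspirin or vehicle blood at 100 s⁻¹ and 37 °C, with aliquots sized for the full thirty minutes and tracking based on nuclei near the coverslip.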